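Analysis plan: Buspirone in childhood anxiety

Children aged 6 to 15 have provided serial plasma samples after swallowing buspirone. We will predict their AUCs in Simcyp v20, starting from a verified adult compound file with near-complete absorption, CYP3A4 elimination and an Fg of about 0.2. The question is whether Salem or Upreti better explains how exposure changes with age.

An Fg of 0.2 means that the intestine removes four fifths of absorbed buspirone. A default comparison would mislead, since choosing Salem also makes intestinal CYP3A4 mature, whereas choosing Upreti holds it at adult levels.

We will therefore specify three gut curves manually under each liver function: maturing, flat and a copy of hepatic Upreti. CYP3A5 ontogeny will not vary. Selection will rest on predicted/observed AUC staying near unity at all ages, and a gut-dependent liver ranking will be declared inconclusive. Because Upreti in both organs has uneven support, the modeller must verify it here.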